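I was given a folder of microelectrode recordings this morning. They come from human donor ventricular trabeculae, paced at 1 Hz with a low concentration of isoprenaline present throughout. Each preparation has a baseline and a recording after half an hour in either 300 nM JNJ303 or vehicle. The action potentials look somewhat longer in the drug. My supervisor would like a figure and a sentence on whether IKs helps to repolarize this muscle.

Does this drug block this species' channel? That would worry me in zebrafish, where JNJ303 barely inhibits Kv7.1/KCNE1 yet prolongs the action potential, probably through another target. There I would need to see slower late repolarization and a stronger effect after IKr block. But these trabeculae are human, and JNJ303 potently blocks human IKs at this dose, so the usual reading holds. I'll calculate each preparation's change in duration, plot drug against vehicle, and attribute any clear excess prolongation to IKs block under adrenergic stimulation.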